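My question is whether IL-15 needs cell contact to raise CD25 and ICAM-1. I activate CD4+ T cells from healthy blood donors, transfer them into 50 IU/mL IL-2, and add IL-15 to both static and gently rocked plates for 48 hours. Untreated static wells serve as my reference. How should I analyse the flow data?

Add untreated rocked wells before you start. Rocking alone will probably lower both markers despite prior activation and IL-2, so your static reference could conceal a real response. Use identical plates, volumes and densities, and record intensities across live single cells initially and at 48 hours. For each donor, measure the baseline shift as log2(untreated rocked/untreated static). Support for this drop is limited and inconsistent, so see whether yours is negative. Then compare log2(IL-15/untreated) calculated within each motion condition. If rocking weakens the response, test contact by blocking LFA-1 without rocking.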